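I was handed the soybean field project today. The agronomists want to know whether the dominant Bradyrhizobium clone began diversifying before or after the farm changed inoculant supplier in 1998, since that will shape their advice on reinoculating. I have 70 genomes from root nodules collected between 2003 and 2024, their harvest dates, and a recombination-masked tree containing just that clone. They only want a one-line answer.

I have no outgroup, and their question is really about the age of a root I haven't located. TreeTime or rtt would place it by regression, ignoring shared ancestry. That can go wrong even with a sound clock, distorting the durations behind my answer in a direction I can't predict. So I'll infer root and dates together, running `bactdate(tree, dates, model="poisson", updateRoot=TRUE)` on lengths in substitutions. After predictive and residual checks, I'll compare the root's credible interval with 1998. If it spans that year, my one line will say we can't tell.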